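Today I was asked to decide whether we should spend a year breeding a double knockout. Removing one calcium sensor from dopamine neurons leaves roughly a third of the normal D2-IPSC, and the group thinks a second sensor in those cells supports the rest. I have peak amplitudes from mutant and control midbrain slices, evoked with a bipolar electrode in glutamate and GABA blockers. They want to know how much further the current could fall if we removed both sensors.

The bipolar electrode catches my attention, because it also fires norepinephrine axons. Their D2 current, minor in controls, could be half our residual, and a second dopamine neuron deletion would spare it too.

Before recommending the cross, I need both genotypes recorded in 1 µM UK14,304, an α2 agonist that suppresses those axons, for about eight minutes. Recovery in 1 µM idazoxan will distinguish suppression from rundown. I will divide the mean drug-resistant mutant amplitude by its control counterpart. That fraction is the most a second sensor could plausibly explain.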